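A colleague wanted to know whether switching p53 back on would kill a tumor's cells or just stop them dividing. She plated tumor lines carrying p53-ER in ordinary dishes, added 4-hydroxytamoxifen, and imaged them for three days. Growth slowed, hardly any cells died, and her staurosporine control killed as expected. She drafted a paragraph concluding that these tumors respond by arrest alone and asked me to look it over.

The arrest is credible, but the word "alone" needs another experiment. Cells that merely arrest on plastic can both arrest and undergo apoptosis in 3D matrix and in tumors. Staurosporine shows that she can detect death, but cannot show that her dishes permit p53 to cause it.

She should make 3D the main experiment, with monolayers alongside. I would embed several independent lines in cold 3:2 Matrigel and medium, set the gels at 37°C, and cover them with medium. After 48 hours, she should add 100 nM 4-hydroxytamoxifen or vehicle, refreshed daily, including cells without the fusion as toxicity controls.

After 72 hours of treatment, she should stain intact gels with calcein AM and ethidium homodimer and calculate dead / (live + dead). Parallel gels need cleaved caspase-3 staining. If both measures exceed vehicle, and death extends beyond large colony centers, she can report apoptosis, labeling each format.

This advice rests on one mouse lung tumor model, and other labs' results are mixed, so her own paired cultures must establish whether it applies.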